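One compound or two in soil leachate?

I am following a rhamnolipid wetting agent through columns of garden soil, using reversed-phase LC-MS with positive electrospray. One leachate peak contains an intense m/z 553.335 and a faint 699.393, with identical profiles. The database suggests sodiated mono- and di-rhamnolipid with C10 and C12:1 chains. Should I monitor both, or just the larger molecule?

Provisionally monitor it as one compound, the mono-rhamnolipid at 553.335. Choosing the larger ion assumes that electrospray only removes sugars, but it seems able to add rhamnose as well, creating a perfect database match. A faint heavier ion that exactly shadows its mono partner is therefore a suspected artifact. Real di-rhamnolipid would normally elute earlier on C18.

Support for this addition is still slim, and intensity alone proves nothing. Confirm that standards of both classes separate on your gradient, then check whether comparably concentrated pure mono-rhamnolipid generates an ion 146.058 Da heavier.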